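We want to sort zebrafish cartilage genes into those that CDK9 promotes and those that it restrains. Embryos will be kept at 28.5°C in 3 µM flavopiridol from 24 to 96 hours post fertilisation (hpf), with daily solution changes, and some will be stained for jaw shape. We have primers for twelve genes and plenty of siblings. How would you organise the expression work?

Notice that you're holding a treatment constant for days in something that can adjust to it. Responses often weaken or turn around under those conditions, so longer needn't mean stronger. Female fruit flies kept cold have little yolk after three weeks, then make it again in the same incubator, probably because their dormancy loosens.

Your drug bath is that incubator. A gene that drops and then overshoots would land in your "restrained" group if you sampled only on staining day.

This can happen to gata4 under your regimen: it is down at 48 hpf and up at 96. By then, phosphorylation of CDK9's target, polymerase II Ser2, can be normal despite daily changes, possibly because Cdk9 protein increases. Whether your genes follow suit needs testing.

Take RNA and protein from treated and vehicle siblings at about 27, 48, 72 and 96 hpf. Blot for phospho-Ser2, total polymerase, Cdk9 and a loading control. Sort the genes provisionally using the earliest collection with phospho-Ser2 clearly below same-age controls. Flag later reversals as possible rebound even where phosphorylation remains low, since transcripts can recover without it.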